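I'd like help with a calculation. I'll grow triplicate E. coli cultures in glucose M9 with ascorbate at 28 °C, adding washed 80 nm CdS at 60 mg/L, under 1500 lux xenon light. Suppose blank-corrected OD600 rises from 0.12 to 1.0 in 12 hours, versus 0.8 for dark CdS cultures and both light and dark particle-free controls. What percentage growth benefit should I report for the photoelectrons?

Let's first see what has to cancel. Light alone and CdS alone both give 0.8, so we need only worry about things peculiar to illuminated CdS.

One is photocorrosion. Our 60 mg/L contains about 0.4 mM cadmium, so substantial dissolution could inhibit growth. But CdS is very insoluble near neutral pH, washing removes residual salt, ascorbate consumes the holes that drive corrosion, and phosphate limits free cadmium. The dark cultures show no net toxicity. They cannot exclude release under light, but that would reduce our benefit, and the lit cultures grow best. We have no reason to apply a correction.

Another is the blank, since particles scatter light and may change during illumination. For dispersed 80 nm CdS at this loading, we can roughly estimate an OD600 of 0.05 to 0.1. To explain a gap of 0.2, that contribution would have to rise at least threefold, only in the light. That is unlikely, and dissolution would lower it.

So we calculate (1.0 − 0.8)/0.8 and report a 25% higher OD600 at 12 hours with illuminated CdS. If we mean newly accumulated biomass, we compare 0.88 with 0.68 and get about 29%, which we should label accordingly. Neither is a growth-rate increase, which averages about 12% over the interval. We should give 25% as the headline figure, describing it as the net light-dependent benefit of CdS, consistent with a photoelectron contribution although electron transfer itself was not measured.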